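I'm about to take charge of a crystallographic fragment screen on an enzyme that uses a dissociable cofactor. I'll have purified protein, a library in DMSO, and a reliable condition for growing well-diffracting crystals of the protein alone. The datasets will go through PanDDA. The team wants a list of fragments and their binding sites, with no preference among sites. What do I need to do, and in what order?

The biggest decision is which crystals to screen. Using the ones I have is tempting, since every pocket is open. But an empty cofactor site can leave nearby loops disordered without hurting diffraction, and those loops can produce enough false events to overwhelm PanDDA. Whether this enzyme is affected is something I have to find out.

First, I'll confirm that nobody needs the cofactor pocket itself. If they do, I'll use apo crystals and begin with a pilot. Merely welcoming hits everywhere doesn't count as needing it.

Second, I'll grow crystals with the cofactor, collect a few datasets from each form, and compare density and B-factors around the site. I'm looking for breaks in the main chain, B-factors well above those of the core, and differences between crystals.

Third, I'll choose. If the cofactor orders the loops, I'll co-crystallize and accept losing its pocket. If the apo loops are well defined and reproducible, I'll try an apo pilot. If neither form has ordered loops, I'll change construct or crystal form. Should the comparison prove impossible, the cofactor goes in.

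Fourth, I'll build the search model as fully as the density permits, which takes little effort.

Fifth, I'll soak. My starting point will be 1 M stocks diluted tenfold with mother liquor, for 100 mM fragment and 10% DMSO over 24 hours, adjusted to what these crystals tolerate. I'll flash-cool two crystals per fragment.

Sixth, I'll collect the data, run PanDDA and inspect the events. Some remaining flexibility is acceptable, as fragments can be found even near mobile regions. I'll examine leftover density beside a ligand before rejecting it, because a fragment can stabilize a real alternative conformation.

So my first task is to set two small trays, one with cofactor and one without.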